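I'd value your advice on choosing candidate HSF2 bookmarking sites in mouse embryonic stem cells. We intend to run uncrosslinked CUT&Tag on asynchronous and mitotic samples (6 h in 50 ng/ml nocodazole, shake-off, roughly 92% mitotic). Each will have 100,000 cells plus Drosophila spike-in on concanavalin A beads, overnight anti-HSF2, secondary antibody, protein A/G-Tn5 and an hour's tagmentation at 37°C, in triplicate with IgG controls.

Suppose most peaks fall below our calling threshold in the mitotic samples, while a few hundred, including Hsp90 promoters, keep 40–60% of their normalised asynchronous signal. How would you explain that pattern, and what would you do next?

The first thing to weigh is the roughly 8% of cells that are not mitotic, since they will contribute interphase HSF2 signal. With equal cell numbers and spike-in normalisation, they should supply about 8% of the asynchronous signal at each site. To account for 40–60%, they would have to yield five to seven times as much per cell, and do so selectively at these few hundred sites. Simple carryover would scale all peaks down together. It could leave the strongest above your threshold, but it would not leave them at half their original height. It is too small to explain your retained set.

The pattern fits a broad reduction in HSF2 binding as chromosomes condense and transcription shuts down, with continued occupancy at favourable sites. Hsp90 promoters are sensible members of that group, given their heat shock elements and accessible chromatin. Peaks that fall below threshold may still have some weak binding.

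I would rank sites by their mitotic-to-asynchronous ratio, agreement across triplicates and enrichment over IgG, favouring promoters with clear heat shock elements. Then I would test function by acutely degrading HSF2 during mitosis, restoring it as cells exit, and measuring nascent transcription after release. Bookmarking predicts delayed reactivation at retained targets compared with targets that lose binding.

You should read this as selective mitotic retention of HSF2 and take those few hundred sites forward as candidates, starting with the Hsp90 promoters.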